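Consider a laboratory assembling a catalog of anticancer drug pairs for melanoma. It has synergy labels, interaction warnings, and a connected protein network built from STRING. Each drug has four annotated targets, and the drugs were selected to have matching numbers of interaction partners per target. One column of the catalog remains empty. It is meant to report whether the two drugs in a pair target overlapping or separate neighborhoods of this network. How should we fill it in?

A shortest path counts the edges between two proteins, and so it describes their position in a network. Trouble begins when we ask it to describe harm. If you pool a pair's targets and measure their separation from toxicity genes, synergistic pairs without warnings tend to come out closer than antagonistic pairs with warnings. They come out closer to disease genes too, possibly because their targets are more numerous or more central. For that question you would use propagation followed by enrichment, while staying wary of heart and nerve toxicity.

Now look at what our column reports. It compares one drug's targets with the other's, and asks only whether their neighborhoods overlap. Nobody is inferring risk. Even target number and degree are alike across the drugs. Ordinary separation answers this question, so we go ahead and use it.

Call the two target sets A and B. First, take each protein in A and find the shortest-path distance to the nearest other member of A. Average those distances to get d_AA. Do the same within B to get d_BB.

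Second, find the distance from every member of A to its nearest member of B, and from every member of B to its nearest member of A. A shared target has distance zero. Average all eight values to get d_AB.

Third, calculate s = d_AB − (d_AA + d_BB)/2. A negative value means that the sets are closer to each other than their own members are on average, so their neighborhoods overlap. A positive value means that they are separated, and a value near zero is borderline.

Finally, repeat this for every pair on the same network, and record the STRING version and edge threshold. Enter s in the column, and label it as the separation between the two drugs' targets.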